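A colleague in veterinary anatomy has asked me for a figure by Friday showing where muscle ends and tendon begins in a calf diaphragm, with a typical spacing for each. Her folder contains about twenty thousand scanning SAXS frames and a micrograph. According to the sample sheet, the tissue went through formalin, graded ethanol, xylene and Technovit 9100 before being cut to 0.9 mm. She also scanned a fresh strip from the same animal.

A rushed figure could show a tendon without collagen beside muscle without a filament lattice, and both impressions would be false. With this resin, collagen can remain in place yet give no D-period peaks. The two myofibril reflections can survive but move out to about 1.4 times their native q, beyond the usual windows. I cannot reason from which tissue is sturdier, or from the fact that ethanol by itself removes muscle peaks. I will work in this order.

1. I will read the (1,0) and (1,1) positions from her fresh strip, bearing in mind that even fresh muscle sometimes shows neither. I will also ask for a piece stopped just short of embedding, to pin down when anything disappeared.
2. I will divide those positions by 0.7. The usual 0.17 and 0.30 nm⁻¹ put my first guesses at roughly 0.25 and 0.43 nm⁻¹.
3. Because the basis for that shift is slim, I will adjust the guesses on pooled equatorial sectors and try a few rows to see whether 0.9 mm gives enough signal. Every frame then gets two Gaussians over a background, with bounds loose enough for broad, displaced peaks.
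4. I will verify that q₁₁/q₁₀ is near √3 and that the scattering runs at right angles to the fibres in her micrograph, then convert with d = 2π/q.
5. I will pool meridional profiles over the visible tendon and search for orders at 2πn/D, taking D as 64–67 nm. If they exist, I will fit the fifth and sixth, since muscle can contaminate the third, and note a high sixth-to-fifth intensity ratio as possible dehydration. If they do not, the tendon outline will come from the micrograph.

My caption will say that processing altered the spacings and that missing collagen peaks imply neither missing collagen nor disease. For a tendon period, she may need another strip prepared with formalin only.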